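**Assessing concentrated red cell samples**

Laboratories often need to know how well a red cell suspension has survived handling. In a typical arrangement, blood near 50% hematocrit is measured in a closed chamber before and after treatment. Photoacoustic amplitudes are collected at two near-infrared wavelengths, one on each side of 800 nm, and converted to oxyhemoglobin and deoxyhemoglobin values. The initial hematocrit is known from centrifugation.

The usual first move is to add the two values and call the sum total hemoglobin, which rupture should leave unchanged. Yet this sum falls approximately in proportion to the cells lysed, although their hemoglobin remains present. Use it to follow surviving cells instead. Divide the final sum by the unlysed baseline sum to obtain R. Intact hematocrit is the initial hematocrit times R, and the lysed fraction is 1 − R. Evidence is limited to bench samples with up to 30% lysis, so calibrate with known blood and lysate mixtures and verify hemoglobin conservation independently.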